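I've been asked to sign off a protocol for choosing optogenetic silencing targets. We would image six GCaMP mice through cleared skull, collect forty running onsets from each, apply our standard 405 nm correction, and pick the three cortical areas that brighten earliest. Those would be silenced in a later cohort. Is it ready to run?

Each pixel lumps the reporter together with all the tissue above and around it. If that tissue's colour or glow changes over time, the change gets booked to the reporter. I remember that lamp-lit brain slices carrying the voltage indicator Archon1 fade unexpectedly fast, possibly because the tissue's own fluorescence is fading.

What changes in our tissue? Blood does, and it absorbs light going in and coming out. I'd have guessed that it only dims things slowly, but through cleared skull the start of a run can give a rapid rise, then a gradual decline, in mice with calcium-insensitive GFP. Narrowing of overlying vessels is a plausible, unproven reason. An area could thus look early for vascular reasons, and we would spend a cohort silencing the wrong place.

So I won't sign yet. The 405 nm step can't be assumed to remove this. I'll request GFP mice with matching expression, surgery and running speeds, put through the same pipeline. Their corrected traces should be flat both early and late. If they aren't, we shortlist only areas where GCaMP clearly exceeds them. I'll also propose glass windows, which remove most of the fast artifact although the slow one persists, and confirm the chosen areas' timing by electrophysiology.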